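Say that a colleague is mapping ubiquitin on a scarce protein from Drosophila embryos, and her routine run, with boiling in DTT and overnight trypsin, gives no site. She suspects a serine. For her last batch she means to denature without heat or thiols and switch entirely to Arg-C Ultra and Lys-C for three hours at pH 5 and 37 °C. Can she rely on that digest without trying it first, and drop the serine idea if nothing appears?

No. The acidic digest improves detection of ADP-ribose esters, but nobody should assume the same gain for diglycine, where it has not been established.

Her change of denaturation is sound. Although abundant E2 conjugates give identifiable sites after boiling and trypsin, heat removes ubiquitin from serine and DTT cleaves thioesters. Scarce material belongs in thiol-free SDS at room temperature.

Before using the embryos, she should charge UbcH5c and its C85S mutant with E1, ubiquitin and ATP. She should take both through her workflow and look for fragments placing +114.0429 Da on the active-site cysteine and serine, respectively. Failure there means the preparation needs work. Success lets her continue, without showing that her own site is stable.

She should then split the batch and digest one portion with trypsin. If the site is still absent, the other portion gets the acidic digest as the first alternative, since a night near pH 8 risks ester loss. If both are blank, she should keep serine as a candidate and report the linkage as unresolved.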